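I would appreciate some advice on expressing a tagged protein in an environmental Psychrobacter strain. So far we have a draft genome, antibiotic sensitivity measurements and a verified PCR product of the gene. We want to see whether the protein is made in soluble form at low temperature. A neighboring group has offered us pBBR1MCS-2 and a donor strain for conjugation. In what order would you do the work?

A transconjugant colony requires both delivery and maintenance of the plasmid. In Psychrobacter, pBBR1MCS-2 may fail to replicate, so even an excellent mating can yield nothing. It does work in at least one strain, and the disagreement between laboratories is unexplained, so let your recipient decide.

Begin with a shuttle that has a native Psychrobacter replicon, an E. coli origin, a transfer origin and a suitable marker. You can build one by adding a native plasmid's replication gene, promoter and origin to the offered vector without interrupting its functions. Avoid replicons resembling your strain's resident plasmids, and consider one from a large plasmid if the insert is long.

Most importantly, transfer it empty, alongside the plain vector, and compare transconjugants per recipient. If only the shuttle establishes, replication is the likely barrier. If neither does, check the donors with a permissive host, followed by selection, restriction and other replicons.

Recover intact plasmid from purified colonies, and score the resistant fraction after unselected growth as long as your expression run. Then clone your gene into the validated vector.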